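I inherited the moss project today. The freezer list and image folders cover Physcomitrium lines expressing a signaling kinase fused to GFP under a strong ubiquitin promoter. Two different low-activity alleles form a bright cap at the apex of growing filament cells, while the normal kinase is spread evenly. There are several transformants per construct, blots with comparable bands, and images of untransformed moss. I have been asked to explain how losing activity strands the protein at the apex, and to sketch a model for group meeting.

Before modeling anything, I need to remake the normal and mutant kinases with an unrelated monomeric tag and see whether the cap is still there. I'll use mNeonGreen, leaving the promoter, linker and fusion end alone. I'll also look up whether our GFP is a monomeric variant.

Many GFPs stick weakly to themselves, and an apex could concentrate a fusion enough for that to matter. The active kinase might never build up that far, so its even distribution doesn't clear the tag. Comparable bands tell me nothing about apical concentration. The second allele and the extra transformants feel reassuring, but they all carry the same GFP, and untransformed moss only shows me autofluorescence.

For each allele, that gives four constructs to compare at similar expression. I must confirm that the retagged normal kinase still functions, preferably by complementing the knockout.

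I'll draw profiles along each cell toward the apex and use mean intensities to get (tip − background)/(shaft − background). Around one means no cap. What counts is whether mutant and normal separate under each tag beyond the scatter among transformants.

Then I'll add myosin XI in a second color as a transport marker. Its distribution will tell me whether the machinery gathers abnormally, and kymographs should show whether the kinase moves with it.

If the cap persists, I can investigate delivery, retention and retrieval. If it goes, I'll record a likely tag artifact and omit it from the model. The new tag could also mislead, so I'd resolve a disagreement with a small epitope on the mutant at its native locus.

Support for this kind of artifact is thin, and GFP stickiness is an unproven explanation, so I shouldn't assume either outcome. For now, my slide will say only that the overproduced mutant GFP fusions form a cap.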